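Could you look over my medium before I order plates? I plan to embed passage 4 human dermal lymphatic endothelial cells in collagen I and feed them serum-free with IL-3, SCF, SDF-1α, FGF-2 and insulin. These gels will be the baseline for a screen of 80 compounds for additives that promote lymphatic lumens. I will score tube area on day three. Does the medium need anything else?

Your medium suits this job. Lymphatic cells on those five factors form mostly cords that appear to fall apart, so someone who needs open networks would include forskolin, IBMX, SB239063 and tubacin from the first feed. You, however, are searching for additives that promote lumens, and poor tube formation is your intended starting point. Supplying those drugs throughout could hide the improvement you want to detect.

Compare each compound with matched vehicle wells, and confirm the lumens of any hits in CD31 confocal cross-sections. Go ahead with the five factors alone as your baseline.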